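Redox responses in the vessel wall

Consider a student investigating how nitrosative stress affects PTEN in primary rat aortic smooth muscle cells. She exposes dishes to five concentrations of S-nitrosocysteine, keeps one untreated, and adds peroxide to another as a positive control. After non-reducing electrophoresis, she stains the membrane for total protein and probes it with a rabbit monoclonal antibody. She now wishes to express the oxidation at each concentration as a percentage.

The customary calculation, oxidized/(oxidized + reduced), can understate the response, because S-nitrosocysteine can produce oxidized PTEN that the antibody binds weakly. Oxidation then shows up as missing signal, even when the peroxide control behaves normally.

She should instead normalize the reduced band to total protein and report 100 × (1 − treated/untreated). To identify the loss, she incubates separate lysate aliquots with vehicle, 20 mM DTT or 20 mM ascorbate. A band that returns with DTT, but not with demonstrably active ascorbate, points to a disulfide. Antibodies may differ, so each needs this test.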